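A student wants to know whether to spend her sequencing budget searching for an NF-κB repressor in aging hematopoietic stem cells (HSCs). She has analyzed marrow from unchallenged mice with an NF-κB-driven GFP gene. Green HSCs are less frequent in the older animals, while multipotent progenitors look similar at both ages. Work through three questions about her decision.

A GFP+ percentage counts only cells that are detectably activated and still within the gate.

1. Must signaling have fallen?

No. It could have risen, with weak activity undetected and strongly activated old HSCs differentiating away. These explanations are tentative, resting on one reporter line.

2. What would justify her search?

She needs endogenous readouts to fall in fresh cells, including phospho-p65, Il6 mRNA, IL-6R and TLR4.

3. What if they rise?

She should test reporter induction and replate GFP+ and GFP− HSCs at each age. Retained induction and disproportionately poor replating by old positives would suggest exit.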